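Does finding a signal mean finding its source? Cells tracked by PET carry a radioactive metal, which escapes when they die and lodges in the skeleton. The scanner faithfully locates the metal, and the investigator overestimates how many cells have settled in bone.

Similarly, a citrus shoot grafted onto an infected rootstock may contain bacterial DNA in its stem yet transmit no disease, probably because bacteria continually arrive from below and PCR detects dead ones too. Both measurements detect something that can travel beyond, or outlast, the condition of interest.

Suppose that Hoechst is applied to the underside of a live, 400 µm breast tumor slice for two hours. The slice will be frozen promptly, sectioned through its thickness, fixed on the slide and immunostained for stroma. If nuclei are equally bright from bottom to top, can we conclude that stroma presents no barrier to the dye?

The inference treats position at imaging as position during life. Yet a persistent tracer records every journey it makes, including those after the experiment ends. The upper nuclei are comparable to the bone or the stem, since their signal need not mean what it seems to. Dye acquired during staining would exaggerate penetration and could hide a real barrier.

The conclusion is therefore unsupported. Hoechst can remain localized in cut sections and spread to all nuclei when they are wetted, probably because residual dye reaches permeable cells. Even fixing the slice overnight does not prevent this. Air-dry the sections in darkness and image them before fixative, buffer or mountant touches the slide, capturing the delivery surface and outline. Measure penetration there, then immunostain and align the stromal image to that record using edges and holes.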